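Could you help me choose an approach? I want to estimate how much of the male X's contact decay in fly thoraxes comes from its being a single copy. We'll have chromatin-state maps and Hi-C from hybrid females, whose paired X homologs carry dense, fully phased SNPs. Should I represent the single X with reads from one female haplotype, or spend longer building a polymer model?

Misassigned reads would worry most people, but dense, phased SNPs let you keep only the unambiguous ones.

The difficulty is that your first option removes a component on paper. Real removal gives whatever remains a chance to rearrange, and filtering a measurement never does.

Your haplotype was crosslinked while lying against its homolog. Discarding contacts between them steepens the curve, so you would conclude that being single speeds decay. Simulations with fixed chromatin states predict the opposite sign, probably because an unaccompanied fibre is more pliable and makes relatively more distant contacts.

Build the model, since neither phasing nor matched coverage controls for this. Start with 10 kb beads of 105 nm, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and a density of 0.009 bp/nm³. Run it with homologs tethered, then afresh with them apart and untethered. Count contacts within 160 nm across a few hundred trajectories, and report the slope difference over 50–375 kb as a prediction of pairing's contribution.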